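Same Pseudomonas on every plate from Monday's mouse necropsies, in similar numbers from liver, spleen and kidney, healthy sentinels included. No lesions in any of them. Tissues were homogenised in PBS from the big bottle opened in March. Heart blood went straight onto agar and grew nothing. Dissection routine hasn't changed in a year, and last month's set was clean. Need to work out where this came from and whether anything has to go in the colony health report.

My best bet is the March PBS. Everything homogenised in it grew, the directly plated blood didn't, and similar counts across organs from healthy mice don't fit infection. The homogeniser or its rinse water comes second, followed by any shared tubes or tips.

I'll set the bottle aside and run these today:

- I'll plate 100 µl of the PBS, plus the pellet from 10 ml, alongside fresh PBS. Growth from the old bottle alone implicates it, even if it looks clear.
- I'll put fresh PBS through the homogeniser without tissue. Growth only after processing means stripping, cleaning and autoclaving the probe.
- If both are clean after 48 hours at 37°C, I'll test the rinse water and consumables, then the animals' drinking water and faeces.

I'll keep Monday's isolate to compare species and susceptibility pattern with whatever grows. From now on, I'll use single-use PBS aliquots and include a tissue-free blank in every run.

Nothing here justifies reporting the colony as Pseudomonas positive. I'll log the contamination and, if these were scheduled screening cultures, report them as invalid with a repeat pending, since overgrowth could have hidden something. I'll let the facility vet know, repeat on retained intact tissue or fresh sentinels, and check who else has used that bottle.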